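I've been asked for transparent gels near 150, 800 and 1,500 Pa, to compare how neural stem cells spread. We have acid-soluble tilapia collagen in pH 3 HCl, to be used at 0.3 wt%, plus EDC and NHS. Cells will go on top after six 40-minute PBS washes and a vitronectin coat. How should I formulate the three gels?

Crosslinker toxicity is the obvious fear, but the cells arrive only after thorough washing.

The harder matter is that I have two concentrations with which to set one property. When one ingredient shapes the response to another, fixing it by habit can spoil control over the whole range. My habit would be half as much NHS as EDC, yet there this collagen stops stiffening linearly, for no established reason. My middle gel could miss in either direction, and I'd assign its cell shapes to the wrong modulus.

So I'll fix NHS:EDC at the empirically useful 0.1. The EDC/NHS pairs will be 22/2.2, 50/5 and 100/10 mM, for about 145, 780 and 1,490 Pa. I'll keep salt constant and omit neutralizing buffer, which encourages cloudy fibrils. After mixing on ice, I'll pour 2 mL per 35 mm dish, leave them overnight at 25 °C, and check spares of each recipe on the rheometer at 24 hours.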